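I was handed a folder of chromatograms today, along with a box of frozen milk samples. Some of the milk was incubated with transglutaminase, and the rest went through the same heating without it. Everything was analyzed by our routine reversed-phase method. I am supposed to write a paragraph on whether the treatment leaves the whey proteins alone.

These areas come from whatever absorbs at a given retention time, and the enzyme has filled this milk with new cross-linked species. Some probably elute under the whey peaks, which could then swell even as monomers vanish. So undiminished peaks won't answer my question. I need separation by size: I'll thaw both sets, run non-reducing SDS-PAGE, and compare whey monomer bands by calibrated densitometry. Weaker bands in treated milk would mean modification, whatever the chromatograms suggest. Until then, my paragraph gives the areas and calls preservation unconfirmed.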